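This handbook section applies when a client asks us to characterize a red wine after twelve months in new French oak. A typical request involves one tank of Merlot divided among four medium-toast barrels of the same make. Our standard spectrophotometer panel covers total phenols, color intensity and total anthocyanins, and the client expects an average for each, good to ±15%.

1. Identify the anthocyanin assay. Sulfite bleaching subtracts scaled resistant color from total color in acid, leaving a small, unsteady remainder once about half the pigment has polymerized.
2. Give each measure its own between-barrel coefficient of variation (CV), because matched barrels do not agree equally on everything. Allow 3% for phenols and color intensity but 30–50% for sulfite-bleaching anthocyanins. These provisional values do not cover used barrels or other toasts.
3. Solve n = (t × CV/15)² for the most variable essential measure, using the 95% t value with n − 1 degrees of freedom, and round up. Four barrels cover phenols, whereas a CV of 37% demands about 26.
4. Before requesting more barrels or removing anthocyanins, run HPLC or the pH-differential assay beside sulfite bleaching on similar year-old barrels. Their CVs can be 3–10%, requiring about five barrels at most. This advantage is unexplained and thinly supported, so confirm it locally.
5. Do not substitute extra tubes for barrels, since replicates reduce only assay noise.
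6. Report the interval calculated from individual barrel means, because the final CV may differ from the planned one.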